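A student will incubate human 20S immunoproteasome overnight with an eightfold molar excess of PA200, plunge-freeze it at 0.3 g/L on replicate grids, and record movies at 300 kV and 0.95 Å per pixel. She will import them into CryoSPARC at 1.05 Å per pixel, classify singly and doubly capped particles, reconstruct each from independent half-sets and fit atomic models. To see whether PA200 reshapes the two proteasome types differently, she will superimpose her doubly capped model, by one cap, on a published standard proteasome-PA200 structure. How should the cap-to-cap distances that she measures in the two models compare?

A cryo-EM map takes its physical scale from the pixel size entered during processing. These movies are recorded at 0.95 Å per pixel but imported at 1.05, so every dimension will be inflated by 1.05/0.95, or about 10.5%. The half-sets share the error and can still agree well.

Her cap-to-cap distance should therefore come out about 10% longer than the published one, even if the complexes are identical. For cap centres roughly 200 to 250 Å apart, that is an extra 20 to 25 Å or so. Superimposing by one cap will concentrate the mismatch at the other, mimicking elongation. Ordinary calibration differences between laboratories, around 1 to 2%, are much smaller, although they could matter for any subtle shift left after correction.

She should reprocess at 0.95 Å per pixel, including CTF estimation, refit the models, and check the scale against the 20S core and the 5.4 Å pitch of α-helices. Until then, the extra length cannot be attributed to proteasome type.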